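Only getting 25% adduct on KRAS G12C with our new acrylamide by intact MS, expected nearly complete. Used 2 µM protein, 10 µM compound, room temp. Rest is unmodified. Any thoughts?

My best bet is slow labelling, since early G12C acrylamides often bind weakly and need many hours at 10 µM. Sample at 15 minutes and 1, 4 and 24 hours with 10 and 50 µM compound. Use 20 mM HEPES pH 7.5, 150 mM NaCl, 1 mM MgCl2 and 2% DMSO, quenching with formic acid. Include sotorasib or adagrasib, which should label almost completely within an hour.

- If your adduct keeps rising with time and concentration, the compound is simply slow. Incubate longer and rank analogues by kinact/KI.
- If the control also stalls, suspect the nucleotide state, because most switch II pocket binders need GDP. Exchange with 1 mM GDP and 5 to 10 mM EDTA for an hour, add excess MgCl2 and desalt. If that fails, try a freshly reduced or new protein batch.
- If the control works but yours plateaus, add a second dose. Further labelling suggests compound loss or a weak stock, so check by LC-MS. DTT, mercaptoethanol and TCEP can all consume acrylamides, so desalt them out beforehand.
- If 50 µM is no faster, spin the sample and measure dissolved compound. Poor recovery means solubility is limiting, while full recovery suggests binding is saturated and the warhead needs repositioning.

Run wild-type KRAS at the top concentration too, to check that any extra labelling depends on Cys12.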